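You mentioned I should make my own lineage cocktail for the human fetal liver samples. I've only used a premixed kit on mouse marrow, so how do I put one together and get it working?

The simplest route is to pool biotinylated anti-human antibodies and remove the labelled cells with anti-biotin or streptavidin beads, much as your mouse kit did. I'd start with CD3, CD14, CD16, CD19, CD56 and CD235a, adding CD66b if granulocytes persist. CD235a matters most because fetal liver is largely erythroid. Leave out CD33, CD38 and CD45RA, which would remove stem cells or progenitors, and CD11b, which fetal stem cells may express. Also avoid antibodies that bind CD66c, including pan-CD66 clones. Like CD33, it is broadly expressed on second-trimester fetal liver CD34+ cells, so you could lose many of them, possibly including stem cells.

Titrate each antibody on spare mononuclear cells, using four or five twofold dilutions from the supplier's recommendation and detecting with fluorescent streptavidin. Choose the lowest amount giving clear separation, often around 0.5 to 5 µg/mL. Adult blood works for the leukocyte markers, but titrate CD235a on fetal liver, since too little leaves erythroblasts behind and too much agglutinates them. Check each antibody separately on fetal liver to confirm that it spares CD34+CD38−CD45RA− cells. Pool enough for a few weeks, record the clones and lots, and store at 4°C.

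For a first run, remove most red cells on a density gradient, filter, and resuspend ten million cells in 100 µL of cold PBS with 0.5% BSA and 2 mM EDTA. Add human Fc block, then the cocktail for 15 to 20 minutes at 4°C. Wash well, since free antibody competes for beads, then add beads as directed and collect the unbound fraction. Stay within the column's capacity for labelled cells, which will be most of your sample. If thawed cells clump, use DNase before moving into EDTA buffer.

Count the input, depleted and retained fractions, and stain each for viability, CD34, CD45 and lineage markers, ideally with noncompeting clones. I'd aim to remove at least 90% of lineage-positive cells and recover about 70% of CD34+ cells. Erythroid carryover usually calls for fewer cells per column or more CD235a and beads. Poor recovery suggests clumping or excess antibody, although CD19 will remove CD34+ B progenitors by design.

If you're sorting anyway, use the same antibodies in one fluorochrome as a dump channel after CD34 enrichment.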